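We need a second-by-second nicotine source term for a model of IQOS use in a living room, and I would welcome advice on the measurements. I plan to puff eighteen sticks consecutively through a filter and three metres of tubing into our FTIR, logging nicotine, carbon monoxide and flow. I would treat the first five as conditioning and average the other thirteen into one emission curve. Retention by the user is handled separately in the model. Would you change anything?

The five sticks you mean to drop include those with the least delayed nicotine, and timing is what your model needs. In this kind of measurement, IQOS nicotine peaks with the other gases at the start and arrives progressively later as the run continues. Averaging sticks six to eighteen would write that measurement delay into your source term. Reference cigarettes do not develop the lag, so use IQOS itself to examine your rig.

Start by cleaning the tubing and fitting a new filter. Run at least ten sticks under your intended regime, recording from the very first puff and continuing long enough after each stick to capture the nicotine tail.

For every stick, subtract the carbon monoxide peak time from the nicotine peak time. Multiply nicotine mass concentration by flow to obtain a rate, and integrate it, tail and all, to obtain the yield. Plot lag and yield against stick number. Build-up reduces the sample reaching the analyser, but falling peaks alone do not establish a falling total. Any yield worked out from peak concentration is an upper bound.

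Next, clean the path, replace the filter and run one further stick. Compare it with the first to see whether the original timing and size return.

If lag and yield stay constant, use all the sticks. If they drift, the first thing to try is splitting your eighteen into six runs of three, each beginning with clean tubing and a new filter. Align the curves on the puff triggers and average them.

Those curves will carry less delay, but their areas could be no more accurate than those from a conditioned line. Collect additional sticks directly onto pads under the same regime and assay the nicotine. When the online totals agree with the pads, give the model the average curve, with the opening sticks included.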